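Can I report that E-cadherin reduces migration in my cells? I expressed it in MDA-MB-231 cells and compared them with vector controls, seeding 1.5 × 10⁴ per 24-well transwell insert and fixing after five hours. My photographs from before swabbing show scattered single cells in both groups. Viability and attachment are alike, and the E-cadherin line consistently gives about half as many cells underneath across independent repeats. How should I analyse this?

Yes, you can read it at face value. Extra adhesion can distort a transwell result when cells sit crowded together long enough to hold one another on top of the membrane. Yours were seeded thinly and were still separate at the end, so they had no clumps to be trapped in.

Average the replicate inserts within each experiment, calculate the E-cadherin-to-vector ratio, and report it with a confidence interval across independent experiments. State the seeding number and duration, and conclude that E-cadherin reduced migration in this assay.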